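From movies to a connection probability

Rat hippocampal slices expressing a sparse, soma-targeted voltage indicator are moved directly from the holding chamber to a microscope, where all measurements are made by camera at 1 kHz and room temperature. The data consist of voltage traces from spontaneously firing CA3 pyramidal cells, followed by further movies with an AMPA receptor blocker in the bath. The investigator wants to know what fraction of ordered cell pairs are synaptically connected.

Each observed connection arises when a synapse exists in the slice, transmits, and produces a visible response. Let p be the probability of the first event, and m and d the successive conditional probabilities of the others. Among n directions, the expected count is

E[k] = n × p × m × d.

In patch recordings, ATP and GTP spilled from approaching pipettes may push m well below one, although that mechanism is unproven. Here no pipette enters the tissue, so this loss is absent. Taking m as one gives the ordinary estimate, k/n ≈ p × d, with no need for a nucleotide control.

To obtain n, keep cells with at least ten spikes as both sources and targets. Discard noisy directions and those with optical cross-talk, common within 50 µm, from both counts. To obtain k, average each target around the source's spikes and normalise to the target's own spike height. Count responses that begin within about 2 ms, rise quickly, decay slowly and vanish under blockade, checking that unconnected neighbours stay flat.

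Report k/n with an interval clustered by animal. It describes active cells and is probably low, because weak responses make d less than one.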